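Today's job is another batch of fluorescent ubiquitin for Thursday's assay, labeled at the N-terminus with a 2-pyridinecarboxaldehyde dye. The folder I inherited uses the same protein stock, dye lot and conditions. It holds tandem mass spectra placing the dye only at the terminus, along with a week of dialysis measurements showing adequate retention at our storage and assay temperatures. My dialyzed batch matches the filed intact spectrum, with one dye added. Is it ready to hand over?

With a new protein or a different reagent, I would not trust one added dye to mean the right site. These aldehydes can leave lasting adducts elsewhere, and how long the terminal label holds varies by pairing, so I would try several candidates first. But the folder already settles both position and lifetime for this exact pair, with the real dye, under our conditions. Nothing has changed, and Thursday falls within the period covered. I will measure the concentration, store the batch as specified and pass it on.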